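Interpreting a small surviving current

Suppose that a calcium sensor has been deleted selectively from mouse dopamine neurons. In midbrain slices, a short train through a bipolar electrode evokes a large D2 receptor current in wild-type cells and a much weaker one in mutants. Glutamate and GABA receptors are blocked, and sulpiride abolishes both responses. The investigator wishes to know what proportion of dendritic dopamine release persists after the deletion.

Sulpiride identifies the receptor but leaves the source of transmitter unknown. Electrical trains also excite norepinephrine axons, whose transmitter reaches the same D2 receptors. Because the deletion spares them, an input that matters little in wild types can supply roughly half the mutant response. Dividing the raw amplitudes credits that input to dopamine neurons.

The remedy is to engage the axons' inhibitory α2 autoreceptors in both genotypes. Stimulating once a minute, average three peaks at baseline, three after about eight minutes in the agonist UK14,304 (1 µM), and three after a similar period in the antagonist idazoxan (1 µM). The final response should climb back toward baseline, which argues against rundown. Using animal means, calculate:

Percentage remaining = 100 × mutant amplitude in UK14,304 / wild-type amplitude in UK14,304.

Expect similar losses in picoamperes, but a greater proportional loss in mutants. Equal proportional losses suggest rundown or drug action on dopamine neurons. The contribution may vary with region and electrode, so it must be measured locally. Even a resistant current does not prove sensor-independent release, since some protein may persist.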